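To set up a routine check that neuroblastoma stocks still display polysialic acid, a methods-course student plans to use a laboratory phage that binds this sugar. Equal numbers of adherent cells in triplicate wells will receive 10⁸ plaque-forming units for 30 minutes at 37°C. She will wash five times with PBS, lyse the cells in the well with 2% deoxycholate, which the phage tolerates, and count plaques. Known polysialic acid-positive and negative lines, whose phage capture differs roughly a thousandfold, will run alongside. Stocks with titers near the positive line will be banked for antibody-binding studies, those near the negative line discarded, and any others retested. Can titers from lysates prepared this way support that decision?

The readout depends on recovered phage reflecting surface polysialic acid, so the first concern is the phage itself. Phages that recognize this sugar commonly do so through an endosialidase tailspike, which can cleave the receptor and release the particle at 37°C. That could make positive cells look negative. However, the reference lines differ roughly a thousandfold in capture, so whatever enzymatic activity this phage has does not erase the distinction. The assayed cells are sacrificed, so cleavage could not affect the banked stocks either.

Incubation at 37°C also permits endocytosis, meaning that some plaques may come from internalized particles. This would matter for a measurement of surface binding alone, but uptake through polysialic acid still requires the sugar to have been displayed. Lysis in the well collects both pools, and the negative line accounts for nonspecific uptake and sticking to plastic.

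Deoxycholate spares the phage, but it also travels with the lysate to the indicator bacteria. The usual hosts for such phages are E. coli strains, which tolerate bile salts, and even a hundredfold dilution for counting leaves only 0.02%. The detergent also releases DNA and polysialylated proteins, which might thicken the lysate or compete for phage. These are diluted too, and a positive stock should suffer about the same interference as the identically treated positive line.

Finally, five PBS washes can remove loosely attached neuroblastoma cells along with free phage. Yet losing half the cells would shift the titer about twofold within a thousandfold window. Even a tenfold loss would leave a positive stock about a hundredfold above the negative line, prompting a retest rather than disposal.

None of these effects is likely to move a stock from one end of the range to the other. The titers can support the proposed decision, and she should proceed as planned.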